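In the supernumerary hand illusion, a visible real hand and an adjacent rubber hand are brushed synchronously, and both feel like one's own. In healthy adults whose right hand is brushed, substituting a left rubber hand beside it lowers ownership ratings, while ratings of simultaneous touch on both hands stay high. Averaging the rating of having two right hands with this dual-touch rating therefore dilutes the laterality effect, and you can miss an effect that the ownership item detects alone.

The ownership drop goes beyond the wording "two right hands", since ratings of owning the rubber hand also fall. Why touch ratings stay high is unsettled. Neurons with bilateral receptive fields might duplicate the touch, or people might agree simply because they see two hands being brushed. Either way, high touch ratings with a wrong-sided hand neither demonstrate ownership nor mean that your control failed.

Keep the wrong-sided hand beside the brushed hand. Placed farther away, where it matches the felt position of the hidden, unbrushed hand, it can itself feel owned.

Include a side-neutral ownership item, and power for your subtlest control. As rough planning values for laterality, use a paired effect of dz = 0.6 for ownership ratings, which needs about 25 participants for 80% power. One way to check ownership independently is to compare skin conductance responses to threatening each rubber hand. The evidence for a laterality effect on that measure is marginal, so assume about 0.4 and plan for roughly 50 participants.

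To claim that ownership and touch dissociate, compute each participant's matching-minus-wrong-sided difference for both, subtract the touch difference from the ownership difference, and test the result against zero. Calling touch unchanged requires an equivalence test.

Pooling the two items still detects the illusion against asynchronous brushing, a hand rotated 180 degrees or a rubber foot. Averaging items that all measure ownership is also fine, even for laterality. The dilution is not established in other arrangements, such as with the brushed hand hidden, but separate scoring costs nothing, so use it there too.

Whenever you compare matching and wrong-sided hands, score ownership and dual touch separately. Make ownership the primary outcome, and test it on its own with a paired comparison.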